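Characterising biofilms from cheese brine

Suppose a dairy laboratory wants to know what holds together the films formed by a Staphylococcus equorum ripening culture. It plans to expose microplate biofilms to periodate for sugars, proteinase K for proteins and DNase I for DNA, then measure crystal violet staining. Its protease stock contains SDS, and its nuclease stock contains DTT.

The customary interpretation assumes that attacking a polymer can only lower the signal or leave it unchanged. Yet staining depends on two things, the quantity of material left after washing and the dye that material binds, and treatment can push it upward. In two-day-old Tetragenococcus halophilus biofilms grown in 6% salt, a day with periodate or with proteinase K plus SDS darkens the stain, while DNase I with DTT lightens it. These directions are not established for S. equorum, so the laboratory should let its own controls decide.

For every reagent, prepare an identical solution lacking only the active ingredient, and add the same volume to control wells on the same plate. Keep the SDS and DTT in their respective controls, since otherwise their effects would be credited to the enzymes. After staining, subtract the blanks and compare each pair.

Where treated wells read higher, record increased staining without inferring extra biofilm or absence of the target. Where they read lower, apply the customary interpretation and count that polymer as a contributor.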